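Can a preparation undermine the very test it feeds? Today's reading says so twice.

Oxidised glutathione in blood is measured with an enzyme after a solvent wash. With dichloromethane, samples read about half what they should against unwashed standards, probably because some solvent stays behind and slows the enzyme. Octanol largely avoids this.

Sheep nasal swabs give DNA that can inhibit PCR for a respiratory mycoplasma, possibly through sheer background DNA. Tenfold dilution uncovers carriers that neat extract misses. Both methods deliver the target in company that dampens its signal. Now to my own job.

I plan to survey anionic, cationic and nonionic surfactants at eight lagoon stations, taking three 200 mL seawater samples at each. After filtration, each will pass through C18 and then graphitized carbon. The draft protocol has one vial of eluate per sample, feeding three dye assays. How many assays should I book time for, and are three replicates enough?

One vial means that two different fractions get reunited. C18 mainly holds anionics and nonionics, and carbon mainly cationics and nonionics. The anionics would be my leftover solvent, depressing cationic readings by as much as 80%. Replicates could agree beautifully and all be low, so I might call a contaminated station clean. My reading wouldn't have told me the other trouble, which is that cationics inflate cobalt thiocyanate results for nonionics.

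I can't count on the swab remedy, since dilution leaves the ratio of anionics to cationics as it was. I need two vials per sample, each dried and redissolved in a measured 4 mL of water. Separation is only partial, so both get all three assays. That makes 144 assays instead of 72, plus standards, cartridge blanks and cationic spikes. I'll keep three replicates until I've seen their scatter, and for each replicate I'll add the two extracts' amounts by class and divide by 200 mL before averaging.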